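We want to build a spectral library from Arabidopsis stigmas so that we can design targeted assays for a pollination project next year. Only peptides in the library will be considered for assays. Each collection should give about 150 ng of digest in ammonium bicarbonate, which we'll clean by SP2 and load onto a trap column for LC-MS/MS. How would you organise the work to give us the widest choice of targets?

Settle the clean-up first, because plain SP2 loses identifications at nanogram inputs and would shorten your candidate list. Adding mixed-length polyethylene glycol beforehand yields more identifications than even skipping clean-up.

Combine equal parts PEG 200, 400, 600, 3000, 4000 and 8000 as a 2% aqueous stock. Take 150 ng practice samples through SP2 with 0, 0.01 and 0.1% PEG in 15 µL, and run unprocessed digest alongside, using one vial additive throughout. Acquire the library with the least PEG that gives the full increase in identifications and signal while peaks stay sharp.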